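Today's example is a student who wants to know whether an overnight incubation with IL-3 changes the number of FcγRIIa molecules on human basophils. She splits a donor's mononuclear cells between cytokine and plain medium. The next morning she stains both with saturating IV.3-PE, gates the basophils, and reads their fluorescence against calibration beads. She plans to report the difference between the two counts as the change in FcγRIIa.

That difference could come from FcγRIIb. Basophils carry roughly ten times more IIb than IIa, and saturating IV.3 binds both. Catching just a tenth of the IIb would about double her count, while diluting IV.3 would miss IIa. Every measurement tube, treated or untreated, needs unlabeled aglycosylated 2B6 first. Use 10 µg/mL for about 15 minutes, cold and with azide, after a validated Fc block. Then add IV.3 without washing. Labs disagree on this effect, so verify that 2B6 nearly abolishes B-cell staining and spares monocytes.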